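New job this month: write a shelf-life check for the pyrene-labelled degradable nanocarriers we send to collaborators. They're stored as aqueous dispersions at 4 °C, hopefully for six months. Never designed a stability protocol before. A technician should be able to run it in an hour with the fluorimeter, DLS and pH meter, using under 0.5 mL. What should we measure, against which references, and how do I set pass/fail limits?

I'd track size, pH and dye release, since hydrolysis can be well advanced before size changes. Test at 0, 2 and 4 weeks, then monthly, using a separate vial each time, stored dark at 4 °C.

Allow 400 µL, equilibrated to 25 °C, and start with these provisional limits against day zero:

- Inspect for sediment that persists after gentle inversion, which is a fail.
- Measure pH on 100 µL with a microelectrode, allowing 0.3 units of drift. Buffer will mask acid formation.
- Dilute 50 µL in filtered storage medium for triplicate DLS, allowing a 10% size change and PDI up to 0.2.
- Dilute 50 µL for fluorescence, exciting near 340 nm. Allow 15% intensity change, normalised to a sealed fluorescence standard. Also record the band ratio I3/I1 (about 387/376 nm), flagging any shift beyond three standard deviations. In end-labelled poly(ester amide)s it can start water-like, rise about 10% on hydrolysis and partly fall back, so a later decline isn't recovery. Check your polymer's direction with a hydrolysed sample.
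- Spin 200 µL through a 10 kDa filter, allowing 5% of total label in the filtrate. Check free-label recovery first, as pyrene sticks to membranes.

Run a latex size standard and a medium blank each session. Avoid frozen particles as your reference, because thawing can aggregate them.

To finalise limits, measure three fresh batches on several days. Each limit should exceed three standard deviations of repeat measurements while still catching material your collaborators couldn't use. Confirm that a deliberately hydrolysed sample fails, and compare molecular weights by GPC at zero and six months.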